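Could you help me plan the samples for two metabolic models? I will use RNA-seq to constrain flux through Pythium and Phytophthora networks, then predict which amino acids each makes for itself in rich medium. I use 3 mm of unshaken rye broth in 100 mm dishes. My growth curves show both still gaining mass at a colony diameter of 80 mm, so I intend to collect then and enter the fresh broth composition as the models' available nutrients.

Measure what the mats actually have available before fitting anything. At 80 mm they cover 64% of the surface, and you can lose half the free amino acids by 20%. Your growth curves could miss this because mass keeps accumulating after exhaustion. You risk pairing starved transcriptomes with a well-fed model, and the error will differ between species.

1. Keep one broth batch at your current depth, and freeze an uninoculated portion.
2. For each species, collect pilot broth at diameters from about 32 to 89 mm.
3. Remove hyphae and protein, run an amino acid analyzer, and divide spent by uninoculated concentrations.
4. Schedule collection where about half or more remains. Try 45 mm first, with extra dishes for pooling.
5. Assay every experimental dish before making libraries. A preset window of 40–70% remaining is sensible, though unvalidated, so check key transcripts in younger mats too.

Confirm that the two species have similar residual concentrations, report those values, and use them to decide which nutrients the models may take up.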